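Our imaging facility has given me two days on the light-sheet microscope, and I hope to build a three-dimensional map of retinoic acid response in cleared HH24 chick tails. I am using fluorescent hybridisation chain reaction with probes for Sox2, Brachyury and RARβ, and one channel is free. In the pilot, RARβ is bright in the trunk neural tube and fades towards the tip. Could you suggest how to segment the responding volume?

Put Crabp2 in the free channel before segmenting anything. The late tailbud has active signalling but little RARβ, so your present mask would omit responding tissue however bright the trunk is. Crabp2 detects that activity, perhaps because its response elements are DR1/DR2 whereas RARβ's is DR5.

1. Order probes that distinguish Crabp2 from Crabp1.
2. Incubate matched HH19-22 tailbud explants for 24 hours with vehicle, RAR and RXR antagonists (5 µM), or the synthesis blocker disulfiram (1-10 µM). Include several per condition, since about a quarter may show no clear antagonist response.
3. Stain and clear them together, then image with identical settings. Require Crabp2 to drop within the tailbud itself. This matters most, because the existing evidence is qualitative and trunk signal cannot validate a tailbud readout.
4. Segment Crabp2 above background in your intact tails, inspecting mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately. Expect the distal notochord to be spared.

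Present the volume as a domain of target expression, without assigning concentrations to brightness.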